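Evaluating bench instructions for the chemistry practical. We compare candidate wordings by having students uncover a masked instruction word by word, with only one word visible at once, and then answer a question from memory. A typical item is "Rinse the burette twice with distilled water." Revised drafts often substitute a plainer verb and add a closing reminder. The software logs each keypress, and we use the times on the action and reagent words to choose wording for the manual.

Make competing drafts the same total length before comparing their reading times.

1. Give both verbs the same closing reminder, or omit it from both. Added text can trim about 25% from times on words that come before it, so a wordier draft can appear clearer without being so. Quizzing students after each item does not prevent this.
2. Collect a fresh baseline whenever drafts grow. Archived times from shorter instructions may differ at every position.
3. Allocate students randomly, with equal numbers of items and identical fillers and quizzes, because pace also adapts to practice and to what gets asked.
4. Model the common words with log(RT) ~ draft * trial + (1 | student) + (1 | item). Standardize trial and code old and new as −0.5 and +0.5, so that the draft coefficient b yields the percentage change, 100 × (exp(b) − 1).
5. Inspect recall before choosing, since quicker reading can accompany poorer memory.
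6. Check the length effect locally by randomizing one wording with and without a neutral ending. Its size for bench instructions is unknown.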